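Does a peak at albumin's size prove that albumin is carrying a drug? A palmitate-linked oligonucleotide can appear there even in albumin-free plasma, possibly because a scarcer protein of similar size binds it. Size alone lumps such molecules together, so identification calls for removing candidates selectively.

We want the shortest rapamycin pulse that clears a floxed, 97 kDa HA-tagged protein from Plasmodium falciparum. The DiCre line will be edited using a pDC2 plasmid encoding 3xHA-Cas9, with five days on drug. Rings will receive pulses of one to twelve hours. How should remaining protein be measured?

An anti-HA band, like the plasma peak, can outlive its supposed owner. Our target corresponds to albumin, and the alternative carrier to a presumed Cas9 fragment. Tagged Cas9 can remain in recovered parasites, yielding bands near 168 and 95 kDa that the parent lacks. The lower one would set a false floor, making sufficient pulses seem inadequate.

1. Before comparing pulses, obtain a line whose sole HA protein is the same Cas9. Verify its 168 kDa band.
2. Blot it beside stage-matched parent and edited parasites, the latter treated with DMSO or the longest pulse. Check excision by PCR.
3. Resolve the 90–100 kDa region well, since the target may sit just above the fragment.
4. Across pulses, quantify only the band that neither control contains and that excision removes. If it cannot be separated, use a target-specific antibody.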